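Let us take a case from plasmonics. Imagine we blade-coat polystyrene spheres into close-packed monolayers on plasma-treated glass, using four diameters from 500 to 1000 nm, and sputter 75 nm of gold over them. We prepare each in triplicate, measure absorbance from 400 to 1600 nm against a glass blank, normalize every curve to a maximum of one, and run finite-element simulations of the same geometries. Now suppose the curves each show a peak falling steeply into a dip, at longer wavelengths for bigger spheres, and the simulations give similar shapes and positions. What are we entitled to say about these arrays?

The first question is whether processing could have made the features. Dividing a spectrum by its maximum multiplies every point by one constant, so it cannot create a peak or dip, move either, or change their relative shape. It only discards absolute strength. Instrumental artefacts, such as a detector changeover, would stay at fixed wavelengths, whereas these features move with sphere size.

The next question is what absorbance means here. Measured in transmission, it includes reflection and scattering as well as absorption. Flat gold 75 nm thick transmits very little, so a dip marks relatively enhanced transmission through the corrugated, perforated layer, while a peak need not mark maximal absorption. This affects the wording without undermining the resonance.

A hexagonal lattice has its first diffraction threshold near 0.87 times the diameter times the surrounding refractive index. That gives roughly 430 to 870 nm in air and 650 to 1300 nm in glass, with lattice-coupled modes nearby. Interference between such modes and a broad background naturally gives a steep, asymmetric profile that shifts to longer wavelengths as the period grows.

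The arrays can therefore be said to have geometry-controlled optical resonances, tunable by sphere diameter, with Fano-like line shapes consistent with lattice-coupled plasmonic modes. Agreement with simulation across four sizes is good evidence that the modelled geometry captures their main optical behaviour. Assigning the precise plasmonic, diffractive and sphere-mode contributions would draw on the simulated field maps, while comparing strengths would require the unnormalized spectra.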